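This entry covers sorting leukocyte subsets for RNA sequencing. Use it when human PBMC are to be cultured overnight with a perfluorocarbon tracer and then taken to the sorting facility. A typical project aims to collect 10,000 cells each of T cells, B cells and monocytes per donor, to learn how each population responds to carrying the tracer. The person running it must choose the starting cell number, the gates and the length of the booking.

Count live monocytes in a labeled pilot culture before committing samples to a sort. For at least one tracer, given at 5 mg/mL for 20 hours without serum and followed by transport, the CD11b+CD14+ fraction of human PBMC falls to roughly a tenth of the cultured unlabeled value. Leave room for this under other conditions until you have tested them.

1. Set up equal labeled and unlabeled cultures for each donor, and harvest and carry them together. This separates the effect of labeling from that of culture and travel.

2. Stain the pilot pair for viability, CD45, CD11b, CD14, HLA-DR and either CD33 or CD64, and add counting beads. Overall viability and the lymphocyte fraction can both look normal when the monocyte gate is nearly empty.

3. Count live HLA-DR+ cells that are CD33-bright or CD64+, without requiring CD14. This is the most important step, because it is still unknown whether the monocytes are lost or simply show less CD14.

4. Size the acquisition as target events divided by 0.05 times the unlabeled fraction, that is, target/(0.05 × fraction). At an assumed 10% baseline, 10,000 CD11b+CD14+ events require two million live CD45+ single cells, before sorting losses. Running more cells does not ensure that the remaining CD14+ cells have a typical monocyte transcriptome.

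5. If the paired counts are close, confirm this in several donors. Where CD14 is dim, sort both conditions without it, so that a difference in selection is not mistaken for a change in expression.

6. If the labeled count is lower, scale up from that yield. Low-attachment flasks and gentle scraping do not prevent the drop. Pooling in a cold EDTA rinse may or may not help, so try it on both cultures and keep it only if the recount improves.

7. Recount each labeled preparation on the day, since donors differ. Start the sort when it holds enough live monocytes to deliver 10,000 after the sorter's usual losses.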